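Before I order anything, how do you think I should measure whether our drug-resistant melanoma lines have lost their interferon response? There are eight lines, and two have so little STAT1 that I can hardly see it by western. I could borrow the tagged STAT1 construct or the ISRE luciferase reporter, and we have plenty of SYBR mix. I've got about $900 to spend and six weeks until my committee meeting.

I'd measure endogenous interferon-stimulated genes by SYBR qPCR, backed by a phospho-STAT1 western. Tagged STAT1 could mask the very defect you're looking for, since it replaces missing STAT1 and, in excess, is sometimes phosphorylated without interferon. The reporter would transfect unevenly across eight lines and mainly report type I signaling.

- In week one, order human IFNγ, IFNβ and primers, allowing roughly $550 and leaving the rest for RNA and cDNA reagents. Borrow a pY701 antibody if possible, and test for mycoplasma.
- In weeks two to four, compare untreated cells with 10 ng/ml IFNγ or 1,000 U/ml IFNβ for six hours, in three independent experiments. Include parental lines or a known responder, and keep drug exposure consistent.
- Measure IRF1 and GBP1 for IFNγ, MX1 and IFIT1 for IFNβ, and two reference genes. Plot ΔCt as well as fold change, since a high baseline can resemble a lost response.
- Blot pY701 at 30 minutes and total STAT1 at 24 hours. STAT1 is itself inducible, so your two faint lines may still respond.

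Losing only the IFNγ response points toward JAK2 or its receptor, while losing both suggests JAK1 or STAT1. If the faint lines fail, borrow the construct for a low-dose rescue in week five, comparing transfected cells with and without interferon. If you have access to a cytometer and antibodies, surface HLA class I and PD-L1 at 48 hours make a good functional confirmation.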